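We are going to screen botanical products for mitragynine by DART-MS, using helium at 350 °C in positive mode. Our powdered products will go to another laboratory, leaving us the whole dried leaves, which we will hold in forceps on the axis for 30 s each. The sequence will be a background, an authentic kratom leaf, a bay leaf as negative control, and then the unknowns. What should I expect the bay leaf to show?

That depends on whether all of the preceding sample comes out when you withdraw it. You are placing a dry, fragile solid unshielded in heated gas, and under those conditions small pieces can detach and ride the flow into the instrument. Once caught there, they continue to give off their compounds.

Bay contains no mitragynine, but your kratom may leave enough behind for the bay spectrum to show it. I cannot tell you how large the peak would be. You might wrongly blame an interfering compound in bay, or accept false positives among the unknowns, and your opening background would give no warning.

Sending the powders away does not remove this risk, because bare dried leaves can also scorch and shed into the inlet. Run 10 mg of each leaf inside the tip of a twice-folded filter-paper cone, clamped shut and fixed on the gas axis. Analytes cross the paper and solids remain within it. You could screen the powders this way too, starting with 20 mg at 200 °C. Put an empty cone straight after the kratom, and once that is clear, run the bay leaf, which should then be negative.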